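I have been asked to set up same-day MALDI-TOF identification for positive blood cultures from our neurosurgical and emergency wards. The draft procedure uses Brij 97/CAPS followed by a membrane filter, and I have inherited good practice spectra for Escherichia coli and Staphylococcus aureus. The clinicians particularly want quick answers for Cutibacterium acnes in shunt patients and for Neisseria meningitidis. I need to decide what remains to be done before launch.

I am tempted to let S. aureus stand for all Gram-positives and E. coli for all Gram-negatives. But wall type does not reliably predict tolerance of this buffer. C. acnes can fail completely, and meningococci often fail, reportedly because they lyse and are lost through the membrane. No stronger extraction will rescue protein that is already in the waste.

The mechanism is poorly documented and experience varies between laboratories, so I need my own answer for each species.

1. I will confirm that colonies of each target identify, which rules out a library gap. Meningococcal work stays in the safety cabinet under our usual precautions.
2. I will seed bottles containing blood with each target, using E. coli as the positive control.
3. Once they flag, I will mix 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, pipette twenty times and wait two minutes at room temperature.
4. I will filter, wash three times and spot in duplicate, adding 0.5 µL of formic acid and, once it dries, 1 µL of matrix.
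5. I will score agreement with subculture separately for each species, since a pooled figure could conceal one that never works.
6. For repeated failures, I will treat equal portions of a blood-free suspension with buffer or saline, filter both and compare spectra. Relative recovery is cells retained after buffer divided by cells retained after saline. I will count by microscope, because dead but intact cells still give spectra.

If only the buffer portion fails, the chemistry has to change, and longer exposure is the wrong direction. Milder lysis or detergent-free differential centrifugation would each need validating.

For launch, I will plan on identifying C. acnes from anaerobic subculture of untreated broth, and I will make no same-day promise for meningococci yet. Every bottle still gets plated.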